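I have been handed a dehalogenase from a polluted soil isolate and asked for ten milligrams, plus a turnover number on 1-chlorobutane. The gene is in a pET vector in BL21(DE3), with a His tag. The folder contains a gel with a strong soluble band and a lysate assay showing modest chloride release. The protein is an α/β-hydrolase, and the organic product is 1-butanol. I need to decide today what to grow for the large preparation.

A hasty plan would blame the modest activity on the host and lose a couple of weeks to recloning. That suspicion belongs to reductive dehalogenases that need cobalamin and two [4Fe-4S] clusters. Those can come out of a T7 system largely inactive, possibly because synthesis outruns folding and cofactor insertion. For one of them, I would start with trc in DH5α and add a high-copy btuCEDFB plasmid, which can help even when nominally T7-driven.

My protein, though, is an α/β-hydrolase that turns a chloroalkane into an alcohol. It uses its own side chains and water. There is no cobalamin to import and no cluster to assemble, and modest chloride release may simply mean that this is a slow substrate. I will keep the construct and host.

1. I will grow the cells aerobically in rich medium with antibiotic to an OD600 of about 0.6, then induce with IPTG under the conditions that gave the soluble band.
2. I will lyse them cold on the open bench, clarify the extract and purify the protein on nickel resin.
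3. I will exchange it into a chloride-free buffer, since salt from the column would swamp the assay. Then I will check purity on a gel and measure concentration at 280 nm.
4. I will measure initial chloride release over a range of substrate concentrations, using sealed vials to limit evaporation. Chloride standards will calibrate the signal, and enzyme-free blanks will account for spontaneous hydrolysis.
5. I will fit v = Vmax[S]/(Km + [S]) and divide Vmax by the molar enzyme concentration to obtain the turnover number.

No cobalt occupancy correction applies. The yield from the first liter will tell me how much more culture I need to reach ten milligrams, so I can inoculate the BL21(DE3) starter tonight.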